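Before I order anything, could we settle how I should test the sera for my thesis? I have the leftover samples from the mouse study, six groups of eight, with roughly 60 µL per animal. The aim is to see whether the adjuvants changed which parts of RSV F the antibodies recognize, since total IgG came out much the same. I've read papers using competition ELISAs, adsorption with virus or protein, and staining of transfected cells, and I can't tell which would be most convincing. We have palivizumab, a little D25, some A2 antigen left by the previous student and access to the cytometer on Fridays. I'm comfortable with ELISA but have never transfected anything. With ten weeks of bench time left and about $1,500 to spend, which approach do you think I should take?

I'd use competition ELISA on stabilized prefusion F. It asks directly which sites the sera recognize, uses a skill you have and fits your budget. Learning transfection with weekly cytometer access could consume your ten weeks.

1. Buy about 200 µg of prefusion F, a small biotinylation kit and streptavidin HRP, plus more D25 if needed. Get quotes first, and add postfusion F if money remains. Don't rely on the inherited A2 antigen for coating or adsorption. Even without inactivation, F on A2 particles can refold irreversibly after sonication or a few days at 4°C, so it may still bind palivizumab but barely bind D25.
2. Spend the first three weeks optimizing with pooled serum. Coat 50 µL per well at 1 µg/mL, and titrate biotinylated D25 (site Ø, prefusion only) and palivizumab (site II, both forms) to about 70% of maximum signal. If D25 is too scarce to label, detect both unlabeled antibodies with anti-human IgG HRP cross-adsorbed against mouse, and skip the kit.
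3. Test each mouse in duplicate at four threefold dilutions from 1:20, using 50 µL per well. Incubate for an hour before adding the monoclonal. Both competitions together take about 20 µL, leaving enough for repeats.
4. Include no-serum wells, naive mouse serum and a common positive pool on every plate, and spread the groups across plates. Confirm during setup that each monoclonal competes with itself if you use biotinylated versions.
5. Compare the area under the inhibition curves, and the D25 to palivizumab balance for each mouse, with the animal as your replicate. Aim to finish by week seven.

The best supporting experiment is adsorption. Preincubate diluted serum with excess postfusion F, starting around 20 µg/mL, then measure the remaining prefusion binding, checking that postfusion binding has gone. This is also your fallback if competition is weak.

Check what the mice were immunized with before ordering. If it was postfusion F, conventional formalin-inactivated virus or unfixed particles handled as above, expect little D25 competition and prioritize prefusion versus postfusion titers. In the thesis, describe the results as "D25-competing" antibodies, since binding at neighboring sites can also block.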